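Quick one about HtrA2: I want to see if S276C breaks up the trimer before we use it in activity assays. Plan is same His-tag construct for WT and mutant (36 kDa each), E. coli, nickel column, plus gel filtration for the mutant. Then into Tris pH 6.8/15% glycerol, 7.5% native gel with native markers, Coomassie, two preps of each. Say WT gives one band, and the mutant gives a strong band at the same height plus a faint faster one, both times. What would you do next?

Native gels separate by charge as well as size, so could a mutant monomer be sitting at the height of the WT trimer? That would take a large charge difference to offset a threefold drop in mass, from about 108 to 36 kDa. Your constructs share a tag, and serine to cysteine adds at most about one charge per subunit, even in an alkaline running buffer. That might nudge a band, but it won't disguise a monomer as a trimer. Matching main bands in both preps therefore mean the same assembly.

The faint faster band could be a little dissociated or clipped protein. Either way, a mutation that broke up the trimer would put most of the stain there, and you see the opposite. Your existing gel filtration trace will also tell you whether the pool you kept was the main peak, at roughly trimer size.

I'd record the mutant as predominantly trimeric with a minor faster species, and go ahead with the activity assays alongside WT at matched concentrations.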